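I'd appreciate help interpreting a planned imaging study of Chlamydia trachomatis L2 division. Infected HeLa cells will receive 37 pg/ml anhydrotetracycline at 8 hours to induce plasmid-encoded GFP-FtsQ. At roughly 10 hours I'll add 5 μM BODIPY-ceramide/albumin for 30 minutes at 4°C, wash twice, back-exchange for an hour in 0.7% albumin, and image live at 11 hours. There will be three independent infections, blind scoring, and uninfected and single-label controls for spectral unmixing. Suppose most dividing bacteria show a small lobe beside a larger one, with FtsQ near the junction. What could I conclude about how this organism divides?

Your two signals report different things. BODIPY-ceramide is converted to fluorescent sphingomyelin that enters chlamydial membranes, so it outlines the cells, while GFP shows where tagged FtsQ collects. If division were ordinary binary fission, you would expect two similar lobes with FtsQ between them. The question is what else could make most pairs look lopsided.

One possibility is that the labels make the bacteria sick. Excess division protein can disturb septation, and lipid analogues can perturb membranes. However, your inducer dose is very low, expression lasts only three hours, and the lipid is a brief pulse followed by back-exchange. These treatments would have to redirect most divisions within about one generation. Chlamydial division stress typically produces enlarged, undivided bodies, which fits poorly with a consistent small lobe and FtsQ at its neck. Uninduced, unlabelled bacteria fixed and stained for outer membrane protein would provide an easy confirmation.

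The lipid also labels host membranes, so a vesicle beside a bacterium could resemble a bud. Back-exchange reduces that background, though it won't clear the Golgi. Chance neighbours would not repeatedly have a bacterial division protein at the contact point, and your single-label controls address the possibility that this signal is bleed-through.

Finally, a tilted pair of equal cells can look unequal in one plane. That matters if you score single slices, but focusing through the pair resolves it, because a true bud remains smaller at its own widest section.

With the size difference holding through focus, you could reasonably conclude that these early L2 divisions are asymmetric and polarized, consistent with budding, with FtsQ recruited to the division site. Seeing this live also excludes fixation as its cause. Time-lapse imaging would show directly whether the small lobe grows into the daughter, while FtsQ's necessity and the mode of later divisions remain separate questions.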